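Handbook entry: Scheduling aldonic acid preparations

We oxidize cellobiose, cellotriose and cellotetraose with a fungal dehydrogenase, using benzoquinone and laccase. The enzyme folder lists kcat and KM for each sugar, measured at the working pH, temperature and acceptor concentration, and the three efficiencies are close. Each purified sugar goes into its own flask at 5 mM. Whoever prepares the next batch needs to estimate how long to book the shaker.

The usual approach is to predict conversion from single-substrate constants. Its weakness appears when chain lengths share a vessel, where longer chains may be consumed sooner than their efficiencies suggest. Here each flask holds one sugar, so there is no competition between chain lengths and the ordinary calculation applies.

1. Calculate Vmax = kcat[E] for each flask. Use that sugar's own kcat and KM, because their ratio alone describes the rate only well below KM.
2. Estimate the time to fractional conversion f as t = (S0 × f − KM × ln(1 − f))/Vmax, where S0 is the starting concentration. This accounts for slowing as the sugar runs out.
3. Supply excess laccase and good aeration, so that acceptor regeneration does not limit the rate.
4. Book the shaker for the slowest flask and add a margin, since the equation ignores enzyme decay and product inhibition.
5. Measure residual sugar and acid before harvesting, to confirm that each preparation has finished.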